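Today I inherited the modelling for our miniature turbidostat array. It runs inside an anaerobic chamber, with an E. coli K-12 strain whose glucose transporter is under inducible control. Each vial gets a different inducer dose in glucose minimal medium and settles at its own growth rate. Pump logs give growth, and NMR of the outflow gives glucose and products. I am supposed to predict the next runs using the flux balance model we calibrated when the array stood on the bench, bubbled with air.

My first thought is to set oxygen uptake to zero, but what else did the air calibration leave behind? It set ATP maintenance, J = NGAM + GAM × μ, the constant cost plus the cost proportional to growth rate. That fit soaks up whatever ATP the model believes respiration makes. In fast aerobic growth J is around 70 mmol/gDW/h, while anaerobically it sits near 20 and hardly moves with μ. Keeping it could underpredict my fastest vials' growth by a third to a half. In slow vials the error would shrink or even reverse, so agreement there wouldn't reassure me.

Both parameters have to go. I'll first convert the pump and NMR data to rates per gram dry weight, holding back acetate, ethanol and formate. For each vial I'll close oxygen, fix measured growth and succinate secretion, and use our own biomass composition if we have it. With the old GAM removed, I'll scan the maintenance flux until minimum glucose uptake equals that vial's uptake.

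Next I'll fit those J values against μ with a free slope and intercept. A flat line is plausible, and dividing the aerobic line by three would never produce one. The intercept becomes the maintenance reaction's lower bound. The slope goes into the biomass reaction, where ATP, water, ADP, phosphate and protons must change together while building-block ATP stays.

Until the spectra are processed, I can try GAM near zero and NGAM near 20, varying both. That already includes protein polymerization, so none of the old GAM goes on top. I won't trust it at low induction, since at 2.5 ATP per glucose, maintenance alone takes about 8 mmol glucose/gDW/h.

Not every lab sees this pattern, so I'll test the held-back products. I'll also check that ATP production roughly matches precursor costs plus four ATP per polymerized amino acid, together about 35 mmol/gDW/h in fast growth. A big surplus would suggest inflated maintenance. If we later slow growth with a translation inhibitor, I'll refit.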